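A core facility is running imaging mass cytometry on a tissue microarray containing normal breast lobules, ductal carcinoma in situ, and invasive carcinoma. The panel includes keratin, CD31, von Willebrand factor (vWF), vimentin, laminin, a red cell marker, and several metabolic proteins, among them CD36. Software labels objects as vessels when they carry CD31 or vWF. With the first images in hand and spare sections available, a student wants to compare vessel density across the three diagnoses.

The vessel definition relies on two markers that normal lobular capillaries often fail to show.

**Question 1. How could that definition distort the comparison?**

Most capillaries in normal lobules can display CD36 while CD31 and vWF remain undetectable. The software may file them under other stromal cells. Carcinoma vessels are largely CD31-positive and CD36-negative, so they are recognized, and vessels around in situ lesions span both patterns. A change in phenotype can thus pass for vessel growth. Metal tags do not remove this risk, because detection still depends on how much antigen is present. Using only CD36 would reverse the bias.

**Question 2. How should the student obtain the densities?**

She should count validated vessels bearing either CD36 or CD31, as follows.

1. Threshold the two channels separately against a control section without those antibodies.
2. Draw intralobular, interlobular, and tumor stromal regions from anatomy, regardless of where CD31 is brightest.
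3. Mask adipocytes by shape, and use vimentin to help remove CD31-positive plasma cells.
4. In a few cores, verify that CD36-only structures have laminin sheaths, contain single-file red cells, and join CD31-positive vessels. Use microscopy on an adjacent section if resolution is limiting.
5. Merge endothelial cells and their pericytes, which also express CD36, into single profiles, and count each once.
6. Add the CD36-only, CD31-only, and double-positive profiles and divide by region area. Report the proportion in each class as well.

**Question 3. How can she tell whether it matters on this platform?**

She has to measure it, because reports from different laboratories conflict and CD31 may be low rather than absent. After titrating CD31 on lobular capillaries in spare sections, she should find m, the fraction of all vessels that are CD36-only, for each diagnosis. A CD31 count overstates the carcinoma-to-normal ratio by (1 − m in carcinoma) / (1 − m in normal). Recalculating at several reasonable thresholds shows whether her conclusion is stable.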